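Where two processes deliver one result, stopping either may change little. On cells cultured in serum, two proteases trim the surface protein annexin A2 to nearly the same length. Inhibit one and a similar fragment remains, so preserving the protein takes both inhibitors.

Similarly, arteries engineered with a light-gated channel contract under strong illumination despite blockade of their own calcium channels, probably because the added channel admits calcium. The blocker's full effect emerges in dim light, where this detour contributes little.

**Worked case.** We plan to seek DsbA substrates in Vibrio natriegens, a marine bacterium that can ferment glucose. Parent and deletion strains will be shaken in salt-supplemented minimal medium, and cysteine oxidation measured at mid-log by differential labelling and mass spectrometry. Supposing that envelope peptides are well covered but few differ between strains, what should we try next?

This is again a single block judged by its end product, which any surviving route can maintain. The counterpart of the second protease or light-gated channel may be oxygen-dependent background oxidation, making true substrates look independent.

In aerated E. coli, some substrates gain disulfides without DsbA, so trapping underestimates their dependence. Whether V. natriegens behaves likewise needs testing. As with the light, turn the alternative down: inoculate both strains thinly into brim-full, sealed 15 mL screw-cap tubes, alongside a shaken pair. Quench with cold TCA upon opening, before growth plateaus. Masked substrates should lose oxidation chiefly in the sealed mutant.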